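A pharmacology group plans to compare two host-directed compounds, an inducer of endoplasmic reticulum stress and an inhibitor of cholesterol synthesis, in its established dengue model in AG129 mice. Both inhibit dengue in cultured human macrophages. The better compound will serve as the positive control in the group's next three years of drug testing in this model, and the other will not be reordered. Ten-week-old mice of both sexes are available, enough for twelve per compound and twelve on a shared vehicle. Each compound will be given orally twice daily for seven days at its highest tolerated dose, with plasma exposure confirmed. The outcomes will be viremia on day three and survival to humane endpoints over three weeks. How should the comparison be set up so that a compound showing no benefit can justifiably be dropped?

What could make a negative result misleading? My first concern is that AG129 mice lack receptors for type I and type II interferons, whereas human macrophages have them. Both endoplasmic reticulum stress and reduced cholesterol synthesis can influence interferon responses, so a compound could work in culture and fail in these mice.

Would that make dropping it a mistake? It would if I were judging its promise for patients. But the job is to be a positive control in this very model, and a compound that needs interferon signaling cannot do that job. The same reasoning covers species differences in the target, so I see no need for another strain.

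Could it fail through underdosing? Each compound is given at its highest tolerated dose with plasma exposure confirmed. Tissue exposure might still be inadequate, but that too would disqualify it as a practical oral control.

Could I miss the effect? Day three viremia might miss a late benefit, but three weeks of survival covers that. Twelve mice per arm could miss a modest effect, especially on survival, but a positive control needs an effect large enough to show reliably in groups of about this size.

What would I do, then? I would run the three arms as planned, concurrently, randomized within sex, on the same dosing schedule and with humane endpoints judged blind. I would specify beforehand the smallest useful benefit, such as a tenfold fall in viremia, and compare each compound with vehicle using confidence intervals. A compound whose intervals exclude a useful benefit on both outcomes can be dropped, and if both fail, neither becomes the control.

I cannot predict the winner, but I am confident that this design supports the decision without additional arms.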